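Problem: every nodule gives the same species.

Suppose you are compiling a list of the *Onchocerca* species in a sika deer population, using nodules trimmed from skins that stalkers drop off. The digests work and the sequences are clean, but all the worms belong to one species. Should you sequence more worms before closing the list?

Everything you have tested came from a detached skin. Further sequencing can uncover an overlooked infection in that material, but it cannot reach nodules that went home with the venison.

In visibly infected wild red deer in Switzerland, *O. flexuosa* nodules stay in the carcass fascia, mainly along the back, while *O. jakutensis* nodules peel away with the skin. Support for this is what has been seen at skinning, rather than a numerical comparison. Whether sika behave alike is unsettled, so work on the assumption that skins give an incomplete list.

To correct the sampling, meet the stalkers when they skin. Check the flesh side of each skin over the lower back and thighs, then the body's fascia from shoulder blades to sacrum and down the thighs. Count and identify the two lots separately. Skins may suffice later if they reveal the same *O. flexuosa* infections as carcasses do. Finding that species on neither surface means you need more animals.

Keep the list open, label the existing records "skin only", and collect from both surfaces of this season's deer.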